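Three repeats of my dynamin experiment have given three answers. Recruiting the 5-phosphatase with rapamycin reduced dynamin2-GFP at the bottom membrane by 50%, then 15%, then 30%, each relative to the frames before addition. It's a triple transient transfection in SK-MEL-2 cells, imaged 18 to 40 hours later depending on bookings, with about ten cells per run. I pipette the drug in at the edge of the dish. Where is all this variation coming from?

Most of it probably comes from expression, which changes a lot between 18 and 40 hours. That alters how much phosphatase you recruit, how much lipid is lost beforehand, and how much excess dynamin sits in the cytosol, diluting the response. I'd tackle things in this order.

- Fix imaging at 20 to 24 hours by timing the transfection from your booking. Use one DNA premix, starting at 2:1:1 anchor, enzyme and dynamin, and choose dim, punctate cells before adding drug.
- Change the addition, because a small volume at the edge reaches the cells unpredictably. Add an equal volume of warm medium containing twice the final rapamycin concentration, typically 2 µM for 1 µM, with focus lock on.
- Measure puncta as well as total footprint intensity. Dynamin comes in brief bursts, so average two minutes of baseline and a fixed window, such as three to five minutes after recruitment. Run a dead enzyme dish each day to capture bleaching and focus shifts.
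- Collect 20 to 30 cells across several dishes per run. If cells vary with a standard deviation of 30 percentage points, a mean of ten is uncertain by about 20 points either way, which could cover much of your spread.

Your existing movies can help separate these. If the phosphatase is tagged, plot each cell's dynamin loss against enzyme recruitment and starting GFP brightness, colored by run. One shared trend points to expression, while late or slow recruitment in the 15% run points to mixing. Broad, overlapping scatter suggests sampling. Realigning the traces to the onset of recruitment may rescue some of the data.

Next time, include a sister dish with a PH domain reporter to confirm depletion. If that's consistent and dynamin still varies, switch to SK-MEL-2 cells with endogenously tagged dynamin2. All three runs went in the same direction, so the effect is likely real, provided the dead enzyme control stays flat.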